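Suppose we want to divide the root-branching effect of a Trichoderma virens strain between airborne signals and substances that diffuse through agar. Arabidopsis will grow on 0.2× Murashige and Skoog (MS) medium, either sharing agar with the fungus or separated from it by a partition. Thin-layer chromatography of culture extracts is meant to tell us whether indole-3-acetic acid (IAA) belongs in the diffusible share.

A spot records what accumulated in one medium. Some Trichoderma strains give IAA in tryptophan-supplemented potato dextrose broth but none detectable in liquid MS, and such strains can promote roots across a partition. Therefore broth IAA plus branching does not establish diffusible IAA.

It follows that we must assay 0.2× MS beside broth, with and without tryptophan, comparing spot position, colour and extract activity, and validating negatives by spike recovery. Since liquid cultures lack roots, they cannot exclude root-induced IAA. We therefore leave IAA unassigned until we have measured the shared agar by mass spectrometry.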